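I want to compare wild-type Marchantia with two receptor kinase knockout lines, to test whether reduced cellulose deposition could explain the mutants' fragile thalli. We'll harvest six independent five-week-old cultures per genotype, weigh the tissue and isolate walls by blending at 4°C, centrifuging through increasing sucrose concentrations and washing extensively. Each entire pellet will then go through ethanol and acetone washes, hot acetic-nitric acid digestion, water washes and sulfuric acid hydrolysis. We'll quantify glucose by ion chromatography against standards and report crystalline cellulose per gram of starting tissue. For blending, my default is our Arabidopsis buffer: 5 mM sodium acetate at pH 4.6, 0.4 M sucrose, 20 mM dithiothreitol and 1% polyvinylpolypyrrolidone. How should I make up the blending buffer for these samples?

The buffer matters here only if it adds glucose to the final hydrolysate or causes cellulose to be lost on the way, particularly if it does so unequally between genotypes.

The first opportunity for loss is blending, which releases the plant's own glycosidases at a pH where some are active. However, crystalline cellulose resists even dedicated cellulases, so a cold isolation should remove a negligible amount. Neither dilute acetate nor dithiothreitol will dissolve it, whether it comes from a liverwort or from Arabidopsis.

The fragile mutants might break into smaller pieces, which raises the question of recovery through sucrose. Wall polysaccharides have a density of roughly 1.5 g/mL, well above that of even concentrated sucrose, so they cannot float. Blending also leaves fragments largely on the scale of cells or cell clusters, which sediment readily.

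Sucrose itself contains glucose and will greatly outweigh the cellulose at the start. It is freely soluble, though, and would have to survive extensive washing, hot acetic-nitric acid and further water washes to reach the hydrolysate. Starch grains could pellet with the walls and could differ between genotypes, but the acetic-nitric digestion solubilises starch along with the matrix polysaccharides, and the products are washed away.

Polyvinylpolypyrrolidone deserves the closest look because it is insoluble. It will pellet with the walls, and some may persist through the digestion. At 10 mg per millilitre of buffer, it could seriously distort a result based on residue weight or expressed per milligram of isolated wall. In this plan, however, each entire pellet is processed, and the denominator is tissue weighed before the polymer is added. The polymer cannot yield glucose on hydrolysis and has little affinity for free sugars, while chromatography identifies glucose specifically. Its carryover therefore should affect neither side of the ratio.

Finally, sulfuric acid hydrolysis destroys a little glucose, but that fraction should be similar across identically treated samples and gives no reason to alter the blending step.

I see no buffer component that would compromise this comparison. Make it up as you do for Arabidopsis, with 5 mM sodium acetate at pH 4.6, 0.4 M sucrose, 20 mM dithiothreitol and 1% polyvinylpolypyrrolidone.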